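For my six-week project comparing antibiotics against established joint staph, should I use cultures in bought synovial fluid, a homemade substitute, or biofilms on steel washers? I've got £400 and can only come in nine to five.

I'd use steel washers. They're cheap, give established biofilms and suit daily handling, though they model implant infection specifically.

Degrease and autoclave 316 stainless washers, then place each in a 24-well plate with 1 ml of tryptic soy broth plus 0.5% glucose containing about a million CFU. Grow for 48 hours at 37°C, changing the medium once. Rinse and move them into antibiotic in cation-adjusted Mueller-Hinton broth for 24 hours. Rinse twice, sonicate in PBS for five to ten minutes, vortex and plate. Vortexing with glass beads will do if you have no bath.

Inoculate on Monday from fresh colonies, treat on Wednesday, plate on Thursday and count on Friday. Spend two weeks on MICs and a pilot, three on independent repeats, and keep one spare. Three drugs at two concentrations in triplicate, plus pretreatment and untreated controls, fill one plate. Always move washers to fresh wells so that biofilm on the plastic doesn't interfere.

Bought fluid is better for native joint infection, but could swallow your budget. If you choose it, shake S. aureus from 10^5 CFU/ml for about six hours for microscopic aggregates or overnight for visible clumps. Ideally test both, since both occur in joints and may respond differently. Timing varies between labs, so check sizes before dosing. A homemade substitute is worthwhile if floating aggregates are your main interest, although it needs plasma or fibrinogen, costly hyaluronan and time to validate. For some inexpensive realism, precoat the washers overnight in 10 to 20% plasma.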